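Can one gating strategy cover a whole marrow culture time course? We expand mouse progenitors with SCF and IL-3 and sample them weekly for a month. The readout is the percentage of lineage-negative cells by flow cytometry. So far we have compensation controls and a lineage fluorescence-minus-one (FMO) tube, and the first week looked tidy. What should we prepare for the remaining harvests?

Best answer: The main thing to add is an isotype tube, because your cultures are about to change. Mast cells may be absent in week one yet dominate by week three or four. They bind antibodies nonspecifically, apparently through their granules, producing a broad, dim population. An FMO shows autofluorescence and spillover but cannot show this binding. Your lineage-negative estimate drops by roughly the mast cell fraction times the share crossing the gate, which can amount to tens of percentage points.

1. Give FcεRIα its own channel, because mast cells can pass for c-Kit+Sca-1+ progenitors. Cover myeloid cells with CD11b and Gr-1.
2. At every age and in every condition, run a full stain, an FMO and an isotype tube. The last keeps the whole panel but exchanges each lineage antibody for a control with the same isotype, fluorochrome and concentration.
3. Pretreat all three with heparin and Fc block, and run a second isotype tube without heparin. Titrate first to find the smallest dose that pulls isotype staining near the FMO while leaving fresh marrow positives undimmed.
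4. Set the boundary above the dim cells in the heparin-treated isotype tube, perhaps at the 99.5th percentile. If you have no heparin, still gate on isotypes.
5. To size the artifact, take the percentage of isotype-stained cells above the FMO boundary and subtract the FMO's own percentage. These events should be mostly FcεRIα-positive and diminish with heparin. If not, examine dead cells, excess antibody and compensation.
6. Verify that fresh marrow positives exceed your boundary, and test other dim channels against their own isotypes.
7. Report FcεRIα-positive and FcεRIα-negative lineage-negative cells separately. The latter contain your progenitors and should be less affected.

Wherever the FMO and isotype tubes agree, the FMO is enough. The evidence is qualitative and from one culture system, and the titration and percentile are unvalidated suggestions, so rely on those checks.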